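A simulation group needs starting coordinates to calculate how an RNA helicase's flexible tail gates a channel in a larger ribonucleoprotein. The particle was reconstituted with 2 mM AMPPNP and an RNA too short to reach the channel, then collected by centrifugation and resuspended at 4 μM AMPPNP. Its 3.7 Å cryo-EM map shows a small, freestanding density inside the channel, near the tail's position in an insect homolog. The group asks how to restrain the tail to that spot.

A restraint is justified only if the density belongs to the tail, so derive what else could occupy that spot.

During assembly, the vacant channel presents stacking surfaces and positive charge to 2 mM nucleotide. If assembly solution makes up a fraction f of the resuspended volume, mass balance gives approximately

C = C_buffer + f × C_assembly.

An illustrative f of 0.02 yields 44 μM, eleven times the nominal value. Equilibrium occupancy would be C/(C + Kd), but Kd is unknown and release may be slow. Dilution therefore cannot eliminate AMPPNP as a candidate.

Averaging particles then gives a bound nucleotide an isolated density corresponding to about 0.5 kDa, whereas ordered protein should generally show chain continuity or secondary structure.

It follows that you should measure the feature against a known nucleotide and, if they match, fit AMPPNP first. Check base stacking and phosphate contacts, and compare other additives using separate half-maps for refinement and validation. A sound fit indicates a probable preparation artifact, so leave the tail unrestrained. This argument shows plausibility, and direct evidence is scarce. Reconstitution without AMPPNP would test it.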